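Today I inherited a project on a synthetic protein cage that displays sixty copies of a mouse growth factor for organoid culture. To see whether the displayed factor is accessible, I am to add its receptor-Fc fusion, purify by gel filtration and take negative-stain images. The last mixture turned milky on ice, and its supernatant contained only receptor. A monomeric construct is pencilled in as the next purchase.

I should warm that mixture before ordering anything. BAFF 60-mer with excess atacicept also precipitates on ice, yet redissolves as intact, coated particles at room temperature, so milkiness doesn't prove permanent crosslinking. Whether our cage behaves likewise is unknown, and chilling and rewarming an aliquot will tell me. If it clears, I will keep the cold pellet, dissolve it in room-temperature buffer and run gel filtration without any cooling, then compare grids with bare cages. If it stays milky, I will try dilution, more receptor or the monomer.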